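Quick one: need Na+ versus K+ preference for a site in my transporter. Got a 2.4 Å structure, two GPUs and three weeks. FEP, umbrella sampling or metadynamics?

Use FEP. Transform Na+ into K+ in the site and in bulk water, and subtract the bulk result from the site result. A positive difference favors Na+.

Equilibrate in a membrane for about 100 ns, then run 12 to 16 windows of 5 ns, with three independent repeats starting from each ion. That should fit your budget. Retain the ion with a loose flat-bottom restraint and analyze with MBAR.

Spend spare time on alternative protonation states of nearby acidic residues and a second ion parameter set, since either can reverse the preference. Treat differences below 1 kcal/mol cautiously, and remember that the result applies to this conformation.

Umbrella sampling is better for entry barriers, and metadynamics for an uncertain binding position.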